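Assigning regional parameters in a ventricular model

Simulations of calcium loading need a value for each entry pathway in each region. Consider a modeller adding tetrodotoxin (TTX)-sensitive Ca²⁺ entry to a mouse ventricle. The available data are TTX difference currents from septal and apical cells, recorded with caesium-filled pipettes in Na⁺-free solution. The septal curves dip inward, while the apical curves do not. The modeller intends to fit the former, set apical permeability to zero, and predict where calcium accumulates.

Such curves arise from two opposing flows through Na⁺ channels: Ca²⁺ moves in while pipette Cs⁺ moves out. TTX abolishes both, so subtraction preserves their sum. Fitting that sum understates septal entry and can erase apical entry, distorting the predicted calcium map.

Before fitting, obtain new recordings from both regions with impermeant N-methyl-D-glucamine (NMDG⁺) replacing internal Cs⁺, and with no K⁺ or Na⁺ added. Fit permeability to (control − TTX) current divided by capacitance. Expect a smaller but nonzero apical value. Existing evidence is sparse, so take its size from the new recordings.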